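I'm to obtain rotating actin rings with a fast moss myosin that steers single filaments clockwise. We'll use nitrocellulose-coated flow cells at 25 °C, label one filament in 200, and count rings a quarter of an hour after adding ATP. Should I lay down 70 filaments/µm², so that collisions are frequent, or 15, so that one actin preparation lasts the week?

The argument for 70 assumes that if a process needs something, it will keep improving as I supply more. But hard driving can favour a competing structure, and then the useful yield falls. I'm reminded of the water-attracting coatings grown on implants: a thin one can prevent scarring, while a thick one can scar worse than none, probably because it grows rough.

Here I'd be pushing density, and the competing structure is the stream. Filaments first travel along the direction of perfusion and have to curve away to close a ring. Crowding appears to hold them in line. At 70, I might see only streams and write off a capable motor.

With one fast plant myosin, rings form best near the onset of collective motion, around 15 filaments/µm², and mature in about ten minutes. Heavier loads make them later and scarcer well before the surface is full. I can only suspect that ours behaves alike, so I'll choose 15 and run a chamber on either side, at 8 and 30. For the middle one I'll try 2.4 µM actin, bind it without ATP, wash out the excess, and check the density by counting. Then I'll add ATP and score rings after ten minutes.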